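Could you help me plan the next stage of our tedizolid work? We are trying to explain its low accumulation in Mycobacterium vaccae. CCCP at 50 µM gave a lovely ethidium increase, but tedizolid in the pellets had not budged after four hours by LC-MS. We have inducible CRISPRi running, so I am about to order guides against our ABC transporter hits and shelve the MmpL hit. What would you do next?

Narrowing the field with ethidium-validated CCCP is common, but it can miss proton-driven export of another drug. Nobody knows how often, so keep your MmpL. Knock down every hit, fix half of each culture (4% paraformaldehyde, one hour), and measure tedizolid. Check that fixation abolishes ethidium's CCCP response while preserving a known wall defect's effect. Calculate depleted/undepleted accumulation separately for live and fixed cells. A live-only increase suggests efflux, whereas an increase in both suggests leakiness. Then complement with similarly expressed, guide-resistant active and inactive versions. If pumping matters, only the active one should lower tedizolid.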